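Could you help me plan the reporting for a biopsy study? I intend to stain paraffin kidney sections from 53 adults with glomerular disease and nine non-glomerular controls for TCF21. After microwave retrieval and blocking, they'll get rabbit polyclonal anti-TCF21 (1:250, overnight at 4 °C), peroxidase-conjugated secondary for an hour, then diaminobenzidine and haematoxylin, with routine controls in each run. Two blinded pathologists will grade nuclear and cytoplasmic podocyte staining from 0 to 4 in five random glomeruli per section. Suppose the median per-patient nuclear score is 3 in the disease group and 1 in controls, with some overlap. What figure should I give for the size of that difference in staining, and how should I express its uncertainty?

The patient is your unit of analysis, so combine the glomeruli and both readers into one nuclear score per person by a prespecified rule. The grades are ordinal, so a score of 3 does not mean three times as much staining as 1.

Could nonspecific binding account for the gap? It would have to favour podocyte nuclei in diseased tissue, whereas typical background is diffuse, cytoplasmic or associated with plasma proteins. Both groups get the same reagents, your routine controls should expose detection background, and nuclei are graded separately, so it is an unlikely source of two grades.

The uncertainty will come mostly from having only nine controls. Show every patient's score, and give weighted kappa for reader agreement.

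Report a two-grade difference in median nuclear score, 3 versus 1, with each group's interquartile range and a 95% confidence interval from bootstrapping patients within groups. Because that interval will be coarse, add the probability that a random patient outscores a random control, counting ties as half, with its own 95% interval.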